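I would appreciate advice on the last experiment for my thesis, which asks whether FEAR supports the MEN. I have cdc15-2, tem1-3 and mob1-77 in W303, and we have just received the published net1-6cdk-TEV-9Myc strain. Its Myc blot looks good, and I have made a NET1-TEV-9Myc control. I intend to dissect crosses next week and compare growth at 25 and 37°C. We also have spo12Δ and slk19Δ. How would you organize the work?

Postpone the crosses until you have net1-6cdk with no tag. The tagged allele reportedly aggravates cdc15-2, whereas the untagged one suppresses all three of your mutants, so this choice could reverse your conclusion. Your control cannot settle the matter, as TEV-9Myc may affect Net1 only when the sites are also mutated.

1. From the strain you received, amplify the segment spanning the substitutions, stopping short of the tag.
2. Use delitto perfetto in your W303 wild type: integrate a counterselectable cassette at NET1, then exchange it for the segment. Start with a diploid, since disrupting NET1 impairs growth.
3. Sequence all of NET1. Keep only clones with all six changes and the original stop codon, as transfer can be partial.
4. Mate a verified haploid to each MEN mutant, germinate at 23°C, and genotype by PCR or sequencing. Check that the MEN singles remain temperature-sensitive, especially mob1-77, for which W303 can harbor a dominant suppressor.
5. Plate tenfold serial dilutions of several independent doubles with sibling singles. Add intermediate temperatures just under and just over each mutant's limit, because your two extremes could hide a shift either way.

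Use spo12Δ and slk19Δ to show that your plates detect enhancement. They cannot replace net1-6cdk, since they may worsen MEN defects through roles outside FEAR.

Verify the FEAR block by confirming that Cdc14 stays in the nucleolus as spindles start to lengthen. Then time exit in synchronized net1-6cdk cells, which spots cannot do. At 25°C, expect release roughly ten minutes late, with spindle breakdown, resequestration and cell separation essentially on schedule.

Support for the tag effect is limited to this allele, is partly unpublished, and lacks a reported tagged wild-type comparison. You can test it by running both tagged strains beside both untagged ones. In the thesis, avoid claiming that suppression shows FEAR inhibits the MEN, because the substitutions could have additional effects.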